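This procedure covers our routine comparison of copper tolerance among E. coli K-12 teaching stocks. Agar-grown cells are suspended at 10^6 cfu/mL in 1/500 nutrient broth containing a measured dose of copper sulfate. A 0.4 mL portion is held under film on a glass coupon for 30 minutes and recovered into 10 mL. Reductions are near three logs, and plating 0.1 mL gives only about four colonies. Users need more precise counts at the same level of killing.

These sparse counts arise because about 400 cells survive and only one hundredth of them reach the plate. On metallic copper, a denser inoculum would be a reasonable remedy, since binding calculations can greatly overstate protection there, although laboratories' results are mixed and need checking locally. Here the copper is a single dose of salt on glass. Extra cells can bind a meaningful share, and nothing replaces it, so follow the usual practice.

1. Hold the density at 10^6 cfu/mL, because this preserves the amount of copper per cell.
2. Keep the growth method and exposure unchanged, because either can alter the kill.
3. Recover into a medium shown to stop copper's action, so that cells do not keep dying before plating.
4. Collect 2 mL of the recovered liquid on a membrane filter and culture it. This should give about 80 colonies without disturbing the exposure conditions.
5. Calculate log10(control count / treated count) against copper-free films held equally long, so that handling losses are not credited to copper.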